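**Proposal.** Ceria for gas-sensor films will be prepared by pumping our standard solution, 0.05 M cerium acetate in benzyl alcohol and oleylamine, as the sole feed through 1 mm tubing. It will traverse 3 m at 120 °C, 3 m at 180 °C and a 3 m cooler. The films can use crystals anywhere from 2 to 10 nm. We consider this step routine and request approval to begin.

**Review.** Many readers will fear a size change on leaving batch conditions, but your tolerance covers both the usual 3 nm batch crystals and the 6 nm ones expected in flow.

My reservation concerns growing an insoluble product in a capillary with nothing to help clear it. Even a small retained fraction can eventually seal so tight a space. Your solution, fed alone, clogs heated tubing, so sensor fabrication would stall for lack of ceria.

Please add water as a carrier and let it boil, which prevents this clogging, probably through steam propelling the reaction droplets. Specify 2 mL/min of precursor and 1.5 mL/min of water, meeting at an unheated T-fitting. State that there will be no back-pressure regulator, lest someone add one and perhaps undo the benefit. The line should end open, secured in a vented receiver behind a fume hood shield.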